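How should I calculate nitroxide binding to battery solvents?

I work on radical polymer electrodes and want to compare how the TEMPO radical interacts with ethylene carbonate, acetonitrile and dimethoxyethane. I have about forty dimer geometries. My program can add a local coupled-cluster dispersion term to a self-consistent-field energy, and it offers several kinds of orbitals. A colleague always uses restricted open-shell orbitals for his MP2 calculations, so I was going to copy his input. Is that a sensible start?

Best answer: What you describe is HFLD, and it involves two separate choices. The dispersion calculation must have a restricted determinant, whereas the Hartree–Fock interaction energy can come from unrestricted Hartree–Fock (UHF), which is the better default. Your colleague's habit makes sense for MP2, but MP2's preference does not carry over.

Run UHF on the dimer and on both partners in the dimer basis. Subtract the partners' energies from the dimer's, then add the dispersion obtained with quasi-restricted orbitals (QROs). Make sure that the energies you subtract are the UHF ones, since the output may also list QRO energies.

Next, look at ⟨S²⟩ for TEMPO and each dimer. If it stays near 0.75, keep UHF. If it is far off, with 0.2 as a rough warning, calculate QRO and restricted open-shell totals too.

Do not expect a dramatic gain. UHF's advantage applies to aromatic radical cations with water, and elsewhere the references are about equal on average. Evidence for your kind of system is thin, so compare one dimer with DLPNO-CCSD(T).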